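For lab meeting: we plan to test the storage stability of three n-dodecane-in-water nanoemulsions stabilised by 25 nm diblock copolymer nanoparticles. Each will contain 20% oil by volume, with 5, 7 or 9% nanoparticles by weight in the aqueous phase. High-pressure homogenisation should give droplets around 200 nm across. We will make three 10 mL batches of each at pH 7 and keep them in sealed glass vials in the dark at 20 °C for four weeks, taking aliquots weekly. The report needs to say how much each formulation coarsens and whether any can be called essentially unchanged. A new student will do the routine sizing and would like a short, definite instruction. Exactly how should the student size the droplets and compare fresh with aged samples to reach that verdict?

Dynamic light scattering is the obvious choice at 200 nm, but we should ask where the oil goes during ageing. Dodecane is barely soluble, so ripening should be slow, though four weeks may be enough. Shrinking droplets could keep their particle shells while feeding a few micron-sized ones. Those would cream, escape the pipette and contribute little backscatter for their volume, so a steady Z-average could hide real coarsening.

Free nanoparticles scatter weakly, but would dominate a number distribution. Dilution should dissolve negligible oil and leave the firmly adsorbed shells intact. Our main need is therefore a representative, volume-weighted measurement that reaches large droplets. Analytical centrifugation would require a density that varies with droplet size because of the shell. Laser diffraction avoids that and covers the coarse tail, although 200 nm needs an instrument with submicron optics.

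So we should use laser diffraction and give the student this instruction.

On day zero and weekly, note any cream or free oil, gently invert each vial ten times and sample immediately. Dilute into pH 7 water to the same low obscuration, without filtering or sonicating. Measure three aliquots using fixed stirring and Mie settings. Record the volume distribution, D50, D90, D[4,3] and the volume percentage above 1 µm. Divide each diameter by that batch's day-zero value, and report means with 95% confidence intervals across the three batches.

Call a formulation essentially unchanged only if all three week-four ratio intervals lie within 0.90 to 1.10, the fraction above 1 µm rises by under two percentage points, and no free oil appears. These are our chosen tolerances, and an interval straddling a limit is inconclusive.

As one precaution, we should examine fresh and aged samples by optical microscopy, to distinguish large droplets from flocs.

We expect any coarsening to show first in the coarse tail and are fairly confident of detecting it, but cannot yet say which formulation will pass.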